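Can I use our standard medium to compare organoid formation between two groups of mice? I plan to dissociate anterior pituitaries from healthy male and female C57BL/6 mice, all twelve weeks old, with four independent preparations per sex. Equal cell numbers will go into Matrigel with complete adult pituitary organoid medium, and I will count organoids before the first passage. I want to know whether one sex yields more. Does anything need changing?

Best answer: Your usual medium is fine. It becomes a problem when a comparison includes pituitary cells from seven-day-old mice. Those form fewer primary organoids in complete medium than in a reduced recipe containing RSPO1, EGF, SB202190 and cholera toxin, so complete medium can hide much of their advantage over adults.

All your donors are healthy twelve-week-old adults, and adult primary yield does not detectably differ between the two recipes. You have no need for a second medium. Match the seeding conditions, count both groups on the same day, and go ahead with complete medium.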